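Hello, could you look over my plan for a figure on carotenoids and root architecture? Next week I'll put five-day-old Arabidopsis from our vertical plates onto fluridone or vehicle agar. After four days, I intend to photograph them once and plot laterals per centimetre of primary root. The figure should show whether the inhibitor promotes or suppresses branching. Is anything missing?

Add a pen mark at each root tip on transfer day, because fluridone can do both. Emerged laterals can go up on the root already present and down on what grows next. Your density plot could pass for simple stunting, totals could average away the response, and new growth alone would omit the increase.

From your photographs, obtain a lateral count and a length for each side of the mark. Build the figure with one panel per region, each against vehicle, and read a higher count above the mark as real extra branching there.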